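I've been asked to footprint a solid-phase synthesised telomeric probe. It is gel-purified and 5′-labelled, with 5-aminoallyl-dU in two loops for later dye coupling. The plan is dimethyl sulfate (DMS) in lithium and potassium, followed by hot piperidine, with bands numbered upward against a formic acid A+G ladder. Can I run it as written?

Truncated synthesis products would be most people's concern, but gel purification deals with those.

What catches my eye is an added functional group going through chemistry that assumes it is inert. Bystanders sometimes react, leaving extra species to be misnamed. Peptide amino termini, for instance, pick up aldehyde traces from supposedly harmless amine bases and give unexpected mass peaks.

If my loop residues give extra fragments, each one I count will shift later assignments toward the 3′ end, and I'll report the wrong guanines as protected.

In enzymatically made DNA, aminoallyl-dU gives bands in both reactions, for reasons unknown. Mine probably will too, but I need to confirm it. I'll process a thymine version alongside, which should lack those bands. If that holds, I'll read my ladder as A, G and aminoallyl-dU, read the DMS lanes as G and aminoallyl-dU, and calculate protection at guanines alone.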